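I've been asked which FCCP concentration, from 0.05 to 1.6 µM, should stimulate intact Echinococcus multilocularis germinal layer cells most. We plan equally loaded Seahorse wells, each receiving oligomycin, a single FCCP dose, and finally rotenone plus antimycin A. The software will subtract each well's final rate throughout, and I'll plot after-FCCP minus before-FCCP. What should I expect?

Cumulative dosing won't blur the curve, because each well gets FCCP only once.

I do notice an inhibitor-defined background, which swallows real signal if inhibition fails. These cells can ignore that pair, for reasons unknown, so the software's "non-mitochondrial" rate may be nothing of the kind. That would wreck a ratio to corrected respiration, which is why uncoupling in them is scored against the uncorrected pre-injection rate and confirmed by depolarization.

But I'm plotting a difference within one well. The same number comes off both readings and cancels exactly, whatever the inhibitors do.

I'll run it as planned and choose the dose giving the largest increase. From what is reported for these cells, I expect the response to peak near 0.4–0.5 µM.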